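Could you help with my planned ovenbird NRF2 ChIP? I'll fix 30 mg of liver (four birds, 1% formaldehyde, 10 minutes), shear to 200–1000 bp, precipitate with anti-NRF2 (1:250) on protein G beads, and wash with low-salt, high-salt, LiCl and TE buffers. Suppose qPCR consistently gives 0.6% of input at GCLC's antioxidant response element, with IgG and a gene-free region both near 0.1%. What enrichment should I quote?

I start from the fact that ChIP, and most NRF2 antibodies, were developed on mammalian cells. The method relies on accessible nuclei, crosslinkable chromatin and a recognisable epitope. Small pieces of bird liver should supply the first two, but birds also have nucleated red cells, so trapped blood adds DNA to the input. If those cells have little NRF2 at GCLC, they dilute the signal. Even if they supplied a third of the nuclei, as a rough illustration, that would understate hepatocyte occupancy without creating a peak at the response element.

Could chromatin simply be sticking to the beads or antibody through the washes? Some always does, but to explain this result it would have to account for nearly all of the 0.6%. IgG measures general stickiness at the same locus, including any preference for open chromatin, while the gene-free region measures general carryover with the NRF2 antibody itself. Both give about 0.1%, so after high-salt and LiCl washes I see little reason to think sticking explains the excess.

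The epitope is my remaining question, since ovenbird NRF2 will differ somewhat from the mammalian protein. Poor recognition would most likely leave the signal at background. A misleading positive would require the antibody to recognise another protein at this element, such as the related NFE2L1. That is possible, and worth checking by aligning the immunogen with songbird sequences, but consistent recovery at a classic NRF2 target favours NRF2.

I would quote about sixfold enrichment over IgG (0.6% divided by 0.1%), and likewise about sixfold over the gene-free region, giving the percent-input values alongside. Calculate the ratio for each bird and report the spread across the four. That supports NRF2 occupancy at or near the GCLC element in whole liver, with resolution limited to several hundred bases by your fragment size.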